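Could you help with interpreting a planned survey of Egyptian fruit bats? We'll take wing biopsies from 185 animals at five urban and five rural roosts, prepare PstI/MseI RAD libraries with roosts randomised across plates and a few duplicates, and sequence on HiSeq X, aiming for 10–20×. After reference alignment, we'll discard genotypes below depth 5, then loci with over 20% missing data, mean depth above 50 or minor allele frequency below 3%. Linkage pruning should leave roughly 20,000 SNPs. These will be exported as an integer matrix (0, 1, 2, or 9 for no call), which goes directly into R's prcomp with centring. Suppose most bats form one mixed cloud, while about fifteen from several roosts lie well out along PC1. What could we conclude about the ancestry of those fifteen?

The step that matters most is the handover to prcomp, which treats every entry as a measurement and has no idea that 9 means no call. A missing genotype will be read as nine copies of the alternative allele, and centring won't repair that. At a locus with a mean genotype of 0.5, a missing call contributes a squared deviation of roughly 70, whereas a real genotype typically contributes less than 1.

That is easily enough to control PC1. Your 20% filter applies to loci, so individual bats can still have many gaps. Wing biopsies vary in DNA yield and quality, RAD coverage is uneven, and a depth cutoff of 5 will remove many calls from libraries that fall short of 10–20×. As a rough illustration, a bat missing an extra 10% of calls gains 2,000 nines and over 100,000 units of squared distance, against around 10,000 to 15,000 between two fully called bats. Weak libraries tend to lose the same low-coverage loci, so they will move out in the same direction.

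Randomising plates doesn't prevent this, and would leave weak libraries scattered across roosts, just as you describe. A few duplicates may not include the affected bats, or may agree because both came from the same poor extract. Real migrants or a divergent lineage are possible, but less likely in such a mobile species than an artefact of this size.

You could conclude nothing about the ancestry of those fifteen from this plot, and they are most likely the bats with the most missing calls. Plot PC1 against each bat's missingness and depth, recode 9 as NA, remove poorly genotyped individuals, and rerun with per-locus mean imputation or a method that handles missing genotypes. Only if they still separate, independently of call rate and close kinship, would distinct ancestry be worth pursuing.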